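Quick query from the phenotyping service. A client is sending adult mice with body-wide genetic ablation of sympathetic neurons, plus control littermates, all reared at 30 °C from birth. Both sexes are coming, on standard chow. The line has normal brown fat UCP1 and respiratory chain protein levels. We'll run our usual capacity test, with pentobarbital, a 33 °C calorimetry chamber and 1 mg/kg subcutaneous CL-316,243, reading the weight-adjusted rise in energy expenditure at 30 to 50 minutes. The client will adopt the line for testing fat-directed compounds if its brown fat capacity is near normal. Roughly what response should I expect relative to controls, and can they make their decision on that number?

Your mice arrive having lived at 30 °C, so the controls have also had little sympathetic drive to their brown fat. That narrows any difference in recruitment and fits the normal protein levels. Both groups should give the modest response of warm-reared animals, and your 33 °C chamber should prevent unequal cooling under pentobarbital.

The drug must next leave the skin and reach the fat, where it acts directly on beta-3 receptors. Missing nerves do not block that step, and 1 mg/kg should be near saturating, which makes small differences in absorption or receptor sensitivity unimportant. Normal UCP1 does not prove that signalling and lipolysis are intact, but nothing you describe says they are defective.

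To register in your calorimeter, though, the activated tissue needs oxygen delivered by blood. Its vessels dilate, and the animal must support that flow by raising cardiac output and maintaining pressure through other vascular beds. Controls retain some sympathetic reflexes under pentobarbital. In this line, the ablation also removes the supply to the heart and vessels, and a selective beta-3 agonist offers little direct cardiac support. Adrenal catecholamines may compensate partly, but pressure and brown fat perfusion could sag during your reading window.

Capacity that goes unsupplied is never counted. Neither baseline subtraction nor weight adjustment would recover it, so a circulatory limit would look just like defective fat. Isolated cells in oxygenated medium escape that limit while still testing the pathway from receptor to UCP1.

Expect a response below controls, very roughly half to three quarters, even if the fat is normal. I am only moderately confident of the direction and less of the size. Because poor perfusion risks a falsely low result, the client should not decide on that number alone. Measure CL-stimulated respiration in isolated brown adipocytes from both genotypes and base adoption on that.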